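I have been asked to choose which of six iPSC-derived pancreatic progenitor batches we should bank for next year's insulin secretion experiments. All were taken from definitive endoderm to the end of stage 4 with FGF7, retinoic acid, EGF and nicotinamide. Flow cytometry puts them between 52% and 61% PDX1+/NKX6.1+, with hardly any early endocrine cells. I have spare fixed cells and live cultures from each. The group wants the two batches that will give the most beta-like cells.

I could bank the two highest scorers, but cultures in this range can give plenty of C-peptide or almost none. Our recipe has no BMP inhibitor, so the double-positive cells may themselves be expressing intestinal genes. Examining the PDX1-negative fraction would miss that. The scarcity of early endocrine cells is no comfort either, since poorly inducing cultures can look just as tidy.

First I will stain the fixed cells for PDX1, NKX6.1 and CDX2 in one tube, with definitive endoderm as the negative control. After plotting CDX2 against NKX6.1, I will calculate the number that matters most here:

CDX2+ share = PDX1+/NKX6.1+/CDX2+ cells ÷ all PDX1+/NKX6.1+ cells.

Total CDX2 could make me discard a good batch, because productive cultures can carry it in NKX6.1-negative cells. My shortlist will be the batches with many progenitors, most of them CDX2-negative. There is no validated cutoff, so I will have to relate the share to final yield in our line.

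If all six show heavy co-expression, I will propose delaying the bank and making new batches with 50 ng/mL Noggin throughout stages 2–4. I need CDX2 to fall while PDX1/NKX6.1 holds up, and shorter courses may not deliver both. The evidence for this fix is narrow, and Noggin at stage 2 can cost progenitors, so it needs a pilot in our cells.

Even a low share will not justify banking. An early pulse of LDN193189, for instance, can lower CDX2 without improving endocrine differentiation. CDX2 is a warning sign and has not been shown to cause failure. I will therefore put every candidate through the same endocrine induction, keeping the original recipe as the comparator, and read NEUROD1 and NKX2.2 at about day three. The eventual C-peptide+/NKX6.1+ yield will decide what we bank. I should also warn the group that these cells may be immature, so secretion needs its own validation.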